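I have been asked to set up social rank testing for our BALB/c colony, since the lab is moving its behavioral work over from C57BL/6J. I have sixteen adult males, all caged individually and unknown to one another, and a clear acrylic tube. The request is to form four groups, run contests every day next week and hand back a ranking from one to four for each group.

My main worry is that these mice have no relationships for the tube to reveal. Quick settling is an expectation borrowed from cagemates. Strangers meeting only in a tube are likely to keep swapping places all week, probably because they get too little territorial interaction. I need to supply that first.

I'll build each group from different litters, within two weeks of age and about two grams. They need five to seven days of single housing beforehand and will stay that way throughout.

Then comes the essential part, a resident-intruder round robin under dim red light. Each pair meets once in each male's cage for 30 to 60 minutes. That makes n(n−1) encounters, so twelve per group over about six days. I'll agree on injury stopping rules with our veterinarian.

From video I'll time fleeing, avoidance, curling up and upright fending, then calculate A/(A+B), with A one male's defensive time and B his opponent's. A higher share should predict lower rank better than raw time does. I won't rely on attacks or small weight differences.

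Tube tournaments follow for at least seven days, with two round robins daily and the order reversed in the second.

Even random wins give a ranking, so I need checks. I'll plot Elo ratings, which move most after upsets. I'll score stability between round robins from zero, when every rank changes, to one, when none does. For each pair I'll count consecutive repeated outcomes, resetting to zero at a reversal and capping at four. Both scores must beat simulated coin flips, and ranks must hold for four round robins before anyone manipulates these animals. The top male will probably be steadiest, but the bottom one may wander.

The evidence is from one lab's C57BL/6J males, and results elsewhere are mixed, so BALB/c needs its own validation. I'll measure our reversal rates and request time-matched tube-only groups to separate territorial experience from practice.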